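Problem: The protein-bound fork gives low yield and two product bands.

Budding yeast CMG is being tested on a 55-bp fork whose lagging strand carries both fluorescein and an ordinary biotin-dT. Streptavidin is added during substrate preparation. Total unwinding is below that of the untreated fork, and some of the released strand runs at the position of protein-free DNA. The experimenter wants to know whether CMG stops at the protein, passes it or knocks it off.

The usual first response is to add more enzyme or incubate longer. Neither separates loading from movement, and extra time lets more streptavidin dissociate. A protein bound to a short fork ahead of CMG can lower yield by about half, most likely by interfering with loading. Meanwhile, the protein-free band may need no helicase-driven displacement at all, because streptavidin comes off ordinary biotin-dT in paired DNA. Changing the order of addition and securing the attachment address both problems.

1. Replace streptavidin with traptavidin, or remake the fork with a PEG4 linker.
2. Hold the bound fork in excess free biotin for the reaction's duration and at its temperature, omitting CMG. Use the duplex, since a single strand conceals the weakness. Change the attachment if much of the shift disappears.
3. Find the traptavidin dose and binding time that shift all the DNA. Try 5–10 minutes initially.
4. Combine about 5 nM protein-free fork, 50 nM CMG and 0.1 mM ATPγS, and leave them at 37°C for two hours.
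5. Only now add the saturating dose of traptavidin.
6. Start unwinding with about 2.5 mM ATP and excess biotin, and keep the tube at 30°C for 10 minutes.
7. Stop with buffer containing 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor to keep DNA out of aggregates in the wells. Load a native gel without heating the samples.

Run parallel tubes with traptavidin added before CMG and with none. Early addition is harmless on some forks, but inhibition unique to that tube indicates impaired loading. Check that omitting free biotin leaves the shifted fraction unchanged, which shows that binding was complete before the start. A leading-strand block should inhibit strongly.

Score bypass as labeled strand released with its protein still attached. If a delay persists in single-turnover time courses, compare melting with and without the protein, since a stabilized duplex can also slow CMG.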